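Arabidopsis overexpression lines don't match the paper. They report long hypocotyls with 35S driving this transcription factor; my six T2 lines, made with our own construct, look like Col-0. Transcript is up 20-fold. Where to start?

Start with the growth conditions, because hypocotyl phenotypes often appear only in particular light. Ask the authors for their seed and plasmid now, since growing their line beside yours is the most informative test. If theirs also looks like Col-0, suspect conditions, and if theirs is long, suspect your construct or lines.

I'd work through it in this order:

1. Match their light colour, intensity, day length, temperature and sucrose. Bright light can keep everything short, while darkness can make everything long. Try their conditions plus dim white light, around 10 to 20 µmol/m²/s, and short days. Stratify for three to four days and measure at least 30 seedlings per line at five to seven days, with phyB as a long control if you have it.
2. Compare the constructs. Sequence yours and check the splice form, start codon, UTRs and tag position. A tag can inactivate a transcription factor, and theirs may carry an activation or repression domain, a truncation or a mutated miRNA site. If they differ, rebuild their version or an untagged one. Check that they used Col-0, too.
3. Check that you have enough protein. Twenty-fold over a barely expressed gene may be far below their level, and many transcription factors are rapidly degraded. Compare transcript in seedlings of the assay age, blot if you can, and measure a known target gene. If expression is low, screen another 20 to 30 independent lines.
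4. Allow for segregation. A quarter of a single-locus T2 family lacks the transgene and half is hemizygous, so a dose-dependent effect can hide in the mean. Plot individual lengths from plates without selection, genotype the longest, and confirm in homozygous T3s.

If their line is long but their plasmid gives you nothing at comparable expression, their phenotype may come from the insertion site or background, particularly if the paper relied on one line.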